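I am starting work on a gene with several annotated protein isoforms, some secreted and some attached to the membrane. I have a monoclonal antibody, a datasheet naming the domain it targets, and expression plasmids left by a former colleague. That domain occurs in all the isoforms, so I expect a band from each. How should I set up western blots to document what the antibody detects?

Base your expectations on everything that was used to immunize the animal. An immunogen can run past the named domain into alternatively spliced sequence, so your antibody may miss proteins that have the domain. Equally, an antibody listed against one isoform may detect several. The first three steps matter most.

1. Get the complete immunogen sequence from the supplier or original description.

2. Translate your plasmid inserts and reconcile your colleague's names with the database. Treat identical proteins as one group, however many transcript names they have.

3. Align each group to the immunogen from end to end. Mark segments shared by all, by some, and by only one. Look closely at variable tails, which can begin identically before diverging. Record "expected" for proteins with the whole immunogen and "possible" for those with part.

4. Transfect a tagged representative of each group separately, plus an empty vector. Keep tags out of signal peptides, pro-domains and other pieces that get removed. With a GPI anchor, try just before the anchor signal.

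5. Collect both cells and medium. Secreted forms may be smaller after processing, and membrane forms may be released. Dilute medium may need concentrating.

6. Incubate one membrane with the monoclonal and an anti-tag antibody raised in another species, and image them in different fluorescence channels. A band in both is recognized. A band in the tag channel alone is expressed but unrecognized. A blank in both tells you nothing about specificity.

7. Verify the products with another antibody known to bind a common domain.

8. Assign the probable epitope to the segment that every positive has and every negative lacks, and use it to predict isoforms you have not cloned.

Report that location as an inference until deletion or peptide competition supports it. Binding that depends on folding or modification can mislead, and if every isoform reacts, you cannot narrow it beyond their shared sequence.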